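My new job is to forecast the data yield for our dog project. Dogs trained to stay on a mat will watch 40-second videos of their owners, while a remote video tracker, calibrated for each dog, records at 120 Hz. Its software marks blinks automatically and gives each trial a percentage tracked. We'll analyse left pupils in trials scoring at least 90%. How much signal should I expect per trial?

Everyone will ask whether human calibration settings suit a dog, but each animal gets its own calibration. What nags me is that one program both explains the gaps and grades the recording. If gaps it has explained don't count against the grade, then every wrong explanation makes the recording look better than it is.

A dog that dips its head removes its pupil from view, much as a blink does. If ten seconds of that were forgiven, my obvious forecast of at least 36 seconds would be too high, and we'd describe responses to scenes for which we had no measurements.

SMI's remote system has this weakness. Its ratio doesn't treat blinks as loss, and it apparently sets no longest blink, so a score of 98% can accompany less than two-thirds coverage in one eye. I don't know that our software behaves this way. It may count blinks as missing.

I'll hold the forecast until we have pilot recordings. From the unsmoothed left-eye export, I'll count positive diameters with no blink label and divide by 120 for seconds, then by 40 for coverage. Plotted against the software's score, coverage should follow the line of equality if all gaps are penalised. I'll also view both eyes around each trial's longest blink, choose a duration limit from the dogs' own blinks, and quote the median and minimum seconds in the trials that remain.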